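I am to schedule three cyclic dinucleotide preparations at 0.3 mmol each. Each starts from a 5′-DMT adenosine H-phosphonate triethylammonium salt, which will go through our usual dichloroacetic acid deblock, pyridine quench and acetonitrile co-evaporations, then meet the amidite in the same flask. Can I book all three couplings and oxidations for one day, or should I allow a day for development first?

A triethylammonium salt headed for acetonitrile makes me ask whether the route has lost any step that prepares the material for the next one. Shortened routes can fail that way, because an operation may do more than its name says. With an H-phosphonate isolated after detritylation, people skip the acid and pyridine, and can be left with a barely soluble salt that extra activator won't rescue.

That requires the treatment to be missing, though. My material still carries its DMT, so it gets the acid and pyridine anyway, and no wash or column intervenes before coupling. These are the ordinary working conditions.

I'll book one day. Each residue gets 1.3 equivalents of amidite at about 0.1 M for 10 minutes, then 3 equivalents of tert-butyl hydroperoxide for 30 minutes.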